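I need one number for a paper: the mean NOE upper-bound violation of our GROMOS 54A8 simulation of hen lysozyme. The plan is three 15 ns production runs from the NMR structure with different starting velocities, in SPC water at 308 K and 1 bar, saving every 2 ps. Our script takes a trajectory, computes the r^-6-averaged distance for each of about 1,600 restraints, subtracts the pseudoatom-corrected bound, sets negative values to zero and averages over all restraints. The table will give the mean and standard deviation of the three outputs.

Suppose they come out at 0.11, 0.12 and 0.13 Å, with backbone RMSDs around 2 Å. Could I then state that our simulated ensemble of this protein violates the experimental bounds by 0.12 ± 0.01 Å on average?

The ingredients look reasonable. Your bounds already include pseudoatom corrections, r^-6 averaging is a conventional choice, and 7,500 frames per run is ample. Counting satisfied restraints as zero is also normal. An RMSD around 2 Å gives no sign of unfolding, although 15 ns from the NMR structure only characterizes sampling near that structure.

What needs more thought is whether averaging three outputs gives the violation of the combined ensemble. Your script applies two nonlinear operations before the runs are combined. The r^-6 average favours short distances, so a close contact in one run can largely satisfy a restraint that the other two violate. Setting negatives to zero separately also discards any margin by which a run satisfies the bound.

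Take an illustrative bound of 4.0 Å and effective distances of 3.5, 5.0 and 5.0 Å in the three runs. Your procedure gives violations of 0, 1 and 1 Å, averaging 0.67 Å. Pooling the same frames gives an effective distance of 4.06 Å and a violation of only 0.06 Å. The direction is general, since for equally long runs the pooled violation can never exceed the mean of the separate ones.

Would the close agreement of 0.11, 0.12 and 0.13 Å make this negligible? It would not establish that, because runs can have similar totals while violating different restraints. If they sample much the same distances, pooling will change little, but otherwise the value could fall appreciably. The three totals cannot tell us which applies.

So I would not use that sentence. I am certain that 0.12 Å is only an upper limit on the pooled value, and the 0.01 Å describes scatter between single runs. Concatenate the three trajectories, run the script once, and report that result as the mean violation of the pooled 45 ns ensemble.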